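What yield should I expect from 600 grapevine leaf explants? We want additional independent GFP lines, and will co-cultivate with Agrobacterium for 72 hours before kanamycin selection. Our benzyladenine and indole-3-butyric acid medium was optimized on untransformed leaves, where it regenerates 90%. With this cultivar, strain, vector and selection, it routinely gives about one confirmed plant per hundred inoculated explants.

A recipe developed on untreated material always makes me pause, since its performance may not carry over to treated material. In grapevine, a medium can regenerate healthy leaves well and, for no known reason, yield nothing after infection and selection. One then has to rescreen auxins and doses.

That danger arises when ordinary regeneration is your only evidence. You already obtain confirmed plants under exactly the intended conditions, so the medium has passed the test that matters. Your 1% rate predicts about six plants, give or take a few by chance. Go ahead with all 600 on your usual medium, with no new hormone screen.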